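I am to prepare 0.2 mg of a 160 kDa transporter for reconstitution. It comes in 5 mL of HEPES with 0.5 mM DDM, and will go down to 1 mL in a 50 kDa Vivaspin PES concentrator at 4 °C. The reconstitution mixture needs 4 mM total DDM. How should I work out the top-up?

My sum depends on how much of an additive survives a filtration, and all I have to go on is the filter's rating. For molecules that cluster, that is a poor guide, for reasons unknown. If I assumed that 70 kDa micelles stay above this membrane, I would count on about 2 mM free DDM or more, and add too little.

Micelle mass against cutoff doesn't predict retention. Dilute DDM accumulates on 50 kDa cellulose and 30 kDa PES, but passes essentially freely through my device. So I'll start from 0.5 mM, or 0.5 µmol, and add bound detergent, probably under 0.8 µmol. I'll confirm the free level with a buffer-only spin and assay the real sample if I can. The stock volume is then the missing amount divided by the difference between the stock and target concentrations.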